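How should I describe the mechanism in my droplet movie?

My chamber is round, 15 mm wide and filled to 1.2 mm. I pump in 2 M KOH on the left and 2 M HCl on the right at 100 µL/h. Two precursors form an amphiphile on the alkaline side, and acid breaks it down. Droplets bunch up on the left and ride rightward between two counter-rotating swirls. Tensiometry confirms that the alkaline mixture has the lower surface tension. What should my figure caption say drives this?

Don't write "Marangoni flow" yet. Those feeds can make a pair of swirls on their own, even while your amphiphile is responsible for the bunching.

Your KOH is roughly 0.06 g/mL denser than your acid. Put that into Δρgh³/(48μL), with depth h, width L and viscosity μ, and you get around 1 mm/s before dilution. Your tensiometry only sets a ceiling, because the tension difference across a connected surface can be far smaller. You might expect buoyancy to pull the surface toward the denser feed, but that assumes one overturning cell, which may not describe a round chamber with two dense inflows.

Make two more movies, each missing one precursor, with everything else identical. Extract two-minute average velocity fields, and log bunching as its own observation. Swirls in both movies mean that circulation doesn't need the amphiphile, although it could still alter their speed. Bunching only in the complete mixture ties that behaviour to it.

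Also swap the inlets to confirm that the pattern follows the solutions. Call the flow buoyant only if matching or reversing the densities weakens or reverses it.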